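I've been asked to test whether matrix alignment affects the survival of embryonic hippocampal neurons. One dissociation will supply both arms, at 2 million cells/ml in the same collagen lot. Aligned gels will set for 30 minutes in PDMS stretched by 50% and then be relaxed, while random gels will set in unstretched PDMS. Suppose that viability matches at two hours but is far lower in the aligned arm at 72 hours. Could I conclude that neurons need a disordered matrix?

My arms differ in their history as well as their architecture, because only one is deformed as a solid with cells inside. Whenever a structure is made by forcing a finished material into shape, its occupants may be responding to the force. Matching early stains wouldn't exclude that, since an injured cell can keep out dye long before it dies.

For me, the force is the PDMS springing back on set collagen. That step leaves few of these neurons alive at three days, even when they are round and have no neurites at release. Probably the network carries stress into them, though I can't claim that as established. I'd be blaming alignment for deaths that came from my way of producing it. Worse, the fibrils would be buckled, so I wouldn't even have tested the architecture I intended.

I need to relax the mould while the collagen is still partly fluid, which gives living, aligned neurons at the very same strain. I'll load it ice-cold, release at about five minutes at room temperature as the first fibrils form, and then give both arms 30 minutes at 37 °C. I'll look for wrinkles and check alignment at several depths by averaging cos(2θ), with θ measured from the intended direction, perpendicular to the stretch. Only gels released early will go into the day 3 survival comparison.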